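An enzymologist naturally assumes that removing one of three cysteines anchoring an iron-sulfur cluster will inactivate the enzyme. Yet much activity can remain after the cluster is chemically rebuilt, probably because surplus iron and sulfur fill the weakened site.

Immunologists similarly mutate the peptide-presenting protein HLA-A2 to hide it from T cells. The K66A mutant can still activate them, probably in part because they respond even to impaired ligands. In each case, favourable conditions expose what an incomplete block leaves behind.

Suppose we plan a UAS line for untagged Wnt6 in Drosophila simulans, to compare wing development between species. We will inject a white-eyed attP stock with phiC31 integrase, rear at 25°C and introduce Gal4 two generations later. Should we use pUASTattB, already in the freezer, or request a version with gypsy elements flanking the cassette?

Withholding Gal4 is another incomplete block. The hsp70 promoter, like the mutant proteins, retains some activity, and developing tissues, like T cells, need little stimulus. The injected animals might never breed.

In D. melanogaster, untagged Wg, Wnt2, Wnt4, Wnt6 and Wnt10 in pUASTattB can kill without a driver, probably through promoter leak, although some labs recover functional Wg lines. Cooling, diluting the DNA and injecting more may fail where gypsy insulation succeeds. For D. simulans this is only a suspicion, but it justifies requesting the insulated version. Inject 200 to 300 embryos alongside a harmless control, and redesign if larval or pupal deaths are specific to Wnt6.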